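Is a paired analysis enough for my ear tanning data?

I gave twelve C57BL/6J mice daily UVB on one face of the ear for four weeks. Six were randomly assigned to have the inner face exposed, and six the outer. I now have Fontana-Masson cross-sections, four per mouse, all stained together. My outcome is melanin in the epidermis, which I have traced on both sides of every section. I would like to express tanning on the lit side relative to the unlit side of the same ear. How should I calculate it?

Best answer: Yes, use the paired comparison.

This design causes trouble when the outcome is dermal melanin. With repeated UVB on one face, the dermis of the other face can drop below its normal pigment level, so dividing by it inflates the response. That measurement needs sham animals. You traced the epidermis, where melanin rises on the lit side with no detectable change on the unlit side. Your reference is therefore a reasonable one, and randomizing the exposed face balances any natural difference between inner and outer skin.

1. Check that your outlines stop at the base of the epidermis, so that no dermal pigment is counted.
2. Code the images and apply one threshold to all of them.
3. Divide the melanin-positive area on each side by the length of ear measured, in millimeters. Record area fraction too, but remember that UVB thickens the epidermis, which dilutes that figure.
4. Average the four sections to get one lit and one unlit value per mouse. Your sample size is twelve.
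5. For each mouse, calculate d = ln(lit/unlit).
6. Average d within each orientation group, and then average those two means to get m. With six mice per group, its standard error is s/√12, where s is the pooled within-group standard deviation.
7. Report exp(m) as the fold difference, with a 95% confidence interval of exp(m ± 2.23 × s/√12). Plot the pairs so that readers can see each animal.

Describe the result specifically as epidermal tanning. The evidence that the unlit epidermis holds steady comes from one laboratory, and you can check it against sham ears if you change strain or dose. For the question you have asked, go ahead with the slides you have.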